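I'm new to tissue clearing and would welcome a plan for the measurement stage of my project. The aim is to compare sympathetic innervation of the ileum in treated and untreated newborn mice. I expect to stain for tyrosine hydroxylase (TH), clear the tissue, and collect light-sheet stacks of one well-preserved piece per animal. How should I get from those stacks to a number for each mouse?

Begin by establishing how much wall each piece really has. After clearing, newborn mouse ileum can look well preserved even though some of its outer wall, myenteric plexus included, is absent. Its incoming axon bundles are also brilliantly fluorescent. We know this from inspecting images, and the size of any resulting error is unmeasured, but a whole-piece average risks comparing different structures between your groups.

1. Collect an autofluorescence channel along with TH.
2. Use it to reconstruct each sample's surface in 3D, and view that surface from all sides. Look for openings in the outer wall that leave the submucosal plexus showing. Give this step the most care, since ordinary micrographs can look nearly normal.
3. Restrict the analysis to stretches where the myenteric and submucosal plexuses are both complete.
4. Erase the incoming bundles, mucosa and gut contents from those stretches.

Expect to spend some hands-on time and give up some tissue. For each mouse, sum the TH signal in the wall you kept, divide by that wall's volume, and use this value in the treatment comparison.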